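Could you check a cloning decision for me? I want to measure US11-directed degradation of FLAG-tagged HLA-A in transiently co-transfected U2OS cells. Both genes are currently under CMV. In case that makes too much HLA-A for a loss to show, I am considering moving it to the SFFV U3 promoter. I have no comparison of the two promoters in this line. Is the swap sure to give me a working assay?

Most people would go straight to recloning, but no, the swap is not sure to work. SFFV is strong in many cell types and may not lower expression in U2OS.

Your concern is sound. In HeLa, CMV-driven MHC class I can stay largely stable despite binding US11, and so appear resistant. There, SFFV-driven HLA-A with CMV-driven US11 gives clear degradation at 20 hours. That evidence is qualitative, and your line may tolerate a different load.

Test your existing plasmid first. Transfect the usual amount, one-fifth and one-twentieth, each with and without a fixed US11 dose, and equalize DNA with promoterless filler. Include a known sensitive substrate, and normalize to FLAG-tagged CD99. If the fraction lost grows as you dilute, high expression was concealing the effect. Confirm turnover by pulse-chase.

Then adopt the lowest dose you can measure reliably. Switch to SFFV only if a comparison without US11 shows that it makes less HLA-A per cell in your line.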